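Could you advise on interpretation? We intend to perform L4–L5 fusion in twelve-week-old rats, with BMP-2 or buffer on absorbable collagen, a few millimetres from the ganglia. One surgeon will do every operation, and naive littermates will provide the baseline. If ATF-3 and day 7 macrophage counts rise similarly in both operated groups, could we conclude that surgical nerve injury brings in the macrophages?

Every rat you operate on also keeps a piece of foreign material. When a control treatment is biologically active, its effect turns up on both sides and is easily mistaken for unavoidable background. Malaria researchers can see equal transport with a protein switched on or depleted, because the engineered parasites are impaired even in the "on" state, possibly from incomplete expression. The flat comparison conceals a shared defect.

Your buffer group resembles that "on" culture, being already altered by the delivery system. Your conclusion would give surgery too much weight and the implant too little.

So no, you couldn't. The buffer-soaked sponge can itself recruit macrophages into ganglion and spinal nerve, probably without touching them. Surgery alone can produce just as much ATF-3 with fewer macrophages, so that marker shows injury without explaining your counts. Add rats with identical exposure and no sponge. Compare ATF-3 at day 1, and ED1-positive cells per area in both tissues at day 7. Surgery alone minus naive gives the operation's share, buffer sponge minus surgery alone gives the carrier's, and BMP-2 minus buffer gives what the drug adds.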